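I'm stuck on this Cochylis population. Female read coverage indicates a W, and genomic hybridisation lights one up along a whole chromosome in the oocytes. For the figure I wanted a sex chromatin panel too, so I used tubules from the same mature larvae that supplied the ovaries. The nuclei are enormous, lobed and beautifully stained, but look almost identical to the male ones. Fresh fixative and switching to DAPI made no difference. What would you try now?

I'd try younger larvae, with smaller, less polyploid nuclei. In some tortricids, the W body is clear in third instars but tiny or absent in the enormous nuclei of mature larvae, and changing the stain won't help. Close relatives differ, so you'll need to check this in your Cochylis. Your coverage and hybridisation are much stronger evidence for a W than sex chromatin would be.

There are three explanations worth considering:

1. The body disperses as these cells grow. Try tubules from around the third instar first, then gut or epidermis from mature larvae, choosing round or oval nuclei. Freshly emerged females are also worth a look, but may show several small bodies. Sex young larvae by their gonads. Fix for a minute or two in Carnoy's, stain for three to five minutes in 1.5% lactic acetic orcein, and flatten only gently, with males alongside.

2. This W never forms a compact body. That happens in some Lepidoptera, and a W can be distinct enough to label by hybridisation without staying condensed in interphase. Females would then resemble males in every tissue and stage.

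3. A small body is hidden among folds or other heterochromatin, since it doesn't always grow with the nucleus. This is more plausible if both sexes show bright clumps, and focal stacks through unsquashed nuclei should help.

The quickest way to separate these is to put your existing female genomic probe, with the same male competitor, onto tubule nuclei of both sexes. Spread the tissue in 60% acetic acid on a plate at about 45 °C, include some small nuclei, and run an oocyte slide as the positive control. One female-specific domain in small nuclei and scattered signals in large ones means dispersal with growth. Diffuse signal at all sizes suggests a W that stays open, while a compact signal in the giants means it was hidden. Score about 50 nuclei from each of five animals per sex on coded slides.

If young larvae show a body, use them for the panel and give the instar in the legend. If no tissue or stage shows one, stop there. Show matched female and male nuclei beside the labelled oocyte W, and report that sex chromatin was not detected in the tissues and stages examined.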